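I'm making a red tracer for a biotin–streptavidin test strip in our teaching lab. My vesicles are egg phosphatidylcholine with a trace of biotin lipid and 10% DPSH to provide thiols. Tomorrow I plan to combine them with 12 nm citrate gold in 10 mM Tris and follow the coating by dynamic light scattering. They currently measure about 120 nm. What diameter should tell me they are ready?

Look for a Z-average of roughly 135–165 nm without separate gold or aggregate peaks, but change your lipids first. DPSH's phosphate leaves these vesicles anionic, so citrate gold will be pushed away before it reaches the thiols, and the average will probably fall.

Use egg phosphatidylcholine, cationic DOTAP and DPSH at about 65:25:10 by mass, keeping the biotin trace. Once the zeta potential reads positive, stir 100 µL (3 mg/mL) into 220 µL of colloid (about 1 mM gold atoms) for two hours at room temperature. Egg lipid may need a different ratio, so try several.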